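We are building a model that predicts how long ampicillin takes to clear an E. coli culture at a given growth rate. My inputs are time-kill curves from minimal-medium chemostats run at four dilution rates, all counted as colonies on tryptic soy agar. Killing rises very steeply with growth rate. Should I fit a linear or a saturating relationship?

Your cells went from minimal medium onto rich agar, where wall-damaged survivors can die. That loss can reach tens of times in fast cultures while sparing slow ones, artificially steepening your curve.

Before fitting, repeat the sampling, including time zero. Wash the cells and run three or more tenfold series to extinction in their own minimal medium, supplied with substrate but no antibiotic. When positive wells stop appearing, look up the most probable number and fit those surviving fractions. Your strain's bias is unknown, so keep plate data only at growth rates where parallel liquid counts agree.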